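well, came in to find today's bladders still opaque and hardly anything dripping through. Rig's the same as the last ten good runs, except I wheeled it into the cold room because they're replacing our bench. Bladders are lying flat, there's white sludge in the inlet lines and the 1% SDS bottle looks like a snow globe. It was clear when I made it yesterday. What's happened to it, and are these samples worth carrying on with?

The SDS has precipitated in the cold. It comes out of solution below roughly 15 °C, so crystals have blocked your inlet lines and the bladders have seen little working detergent. They're probably worth carrying on with, since they've only spent a night in the cold, and lying flat suggests the blockage was upstream and they weren't overinflated.

Here's how I'd restart:

- Stop the pump and release the line pressure carefully. Disconnect the bladders, leaving the cannulas in, so that a clearing plug can't send a surge into them.
- Move the rig somewhere at room temperature. Warming just the bottle won't work, because the SDS will crystallize again in cold tubing.
- Warm the SDS to 30 to 37 °C and swirl until clear, after which it's fine to reuse. If it stays cloudy, make it fresh, avoiding potassium salts, which also precipitate it.
- Flush the lines with warm water, replace any inline filter, and check for loosened fittings or damaged pump tubing. Reprime and measure the flow.
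- Soak the bladders in a few changes of room temperature water or saline for about 30 minutes, then gently check each cannula with a syringe. Don't force a blocked one, just soak it longer.
- Reconnect at low flow, check for leaks, and build up to your usual rate.

Count the SDS time from the restart, but look in early, as they may have had some exposure before the bottle chilled. Once they're as translucent as usual, wash thoroughly at room temperature before any cold step, or the residual SDS can precipitate in the tissue.

Run your usual DNA and histology checks and note the interruption, particularly if these are for mechanical testing. I'd only discard ones that are torn or show signs of contamination. If there's nowhere warm for the rig, bladders also decellularize well in SDS on a shaker at room temperature, with the lumen refilled at each solution change.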